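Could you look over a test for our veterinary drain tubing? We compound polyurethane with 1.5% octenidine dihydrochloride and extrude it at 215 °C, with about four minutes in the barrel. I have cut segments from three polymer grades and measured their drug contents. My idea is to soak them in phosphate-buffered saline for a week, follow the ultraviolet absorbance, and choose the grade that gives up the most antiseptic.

Check the medium before you rank the grades. Near your barrel temperature, octenidine can become sparingly soluble in water while remaining antimicrobial. All three grades could then look equally poor because the liquid holds so little drug.

Heat some powder at 215 °C for four minutes. Measure its solubility at 37 °C in your buffer and in 2 wt% Tween 20, made from 20 g of Tween and 980 g of water. Include unheated powder for comparison, since the evidence for this effect is limited and does not cover polyurethane or plain buffers.

Plan on Tween as the main medium. Give each segment a volume of at least three times its drug load divided by the heated powder's solubility, and shake at 37 °C. Read at 280 nm with standards in the same medium and drug-free tubing as the blank.

Run water and simulated wound fluid alongside. A grade that releases well only in Tween is being limited by the other liquids, although its Tween curve probably overstates what an animal would receive.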